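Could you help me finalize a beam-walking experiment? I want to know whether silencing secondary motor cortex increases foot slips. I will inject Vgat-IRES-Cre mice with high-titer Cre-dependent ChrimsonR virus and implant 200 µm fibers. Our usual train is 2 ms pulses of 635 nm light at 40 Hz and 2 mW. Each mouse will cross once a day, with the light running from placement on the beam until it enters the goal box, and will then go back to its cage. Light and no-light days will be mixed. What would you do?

I would use your usual train. There is one circumstance in which I would slow it, so here is why it doesn't apply.

With this virus and mouse line, 10 Hz is enough to suppress neighboring neurons in secondary motor cortex completely, and faster trains leave inhibition that continues after the light. If you were lighting only the pause before a crossing and then scoring the crossing as though the cortex were back to normal, that leftover inhibition could lead you to blame the wrong period.

You are lighting the whole crossing, and the next measurement comes a day later. Any leftover inhibition falls after scoring has finished, and the mouse has ample time to recover. The plan is therefore straightforward.

1. Allow at least two months after injection for expression. Include control mice that receive a fluorophore-only virus and the same implants and light.

2. Train the mice to cross with the patch cable attached until their performance is steady.

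3. Before each session, measure the power at the patch cable tip and set it to 2 mW during the pulse.

4. Assign light and no-light days in a balanced random order, attaching the cable on every day.

5. On light days, start the 40 Hz train of 2 ms pulses at placement and stop it at goal box entry.

6. Film each crossing, and have slips counted by someone who does not know which virus the mouse received.

7. Calculate each mouse's difference in slips between light and no-light days, and compare those differences between ChrimsonR and control mice.

8. Confirm expression and fiber placement histologically at the end.

This will tell you whether silencing the region during a crossing impairs footing, which is exactly what you asked. You don't need a pulse-rate series for it, so go ahead at 40 Hz.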